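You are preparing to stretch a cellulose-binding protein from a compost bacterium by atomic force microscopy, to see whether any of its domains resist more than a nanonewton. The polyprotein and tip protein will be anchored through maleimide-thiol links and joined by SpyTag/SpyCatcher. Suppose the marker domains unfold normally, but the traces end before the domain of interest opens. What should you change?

A trace ends when the weakest link in the tether fails, even if the pickup is covalent. With GB1 and Cpe0147 C1 polyproteins on these anchors, experience shows that SpyTag/SpyCatcher reaches lower maximum forces than reversible Fgβ/SdrG, which tops 2 nN. The proteins differ between those setups too, so that does not identify the failing link, but it is a reason to check your pickup. For now, claim stability only up to the forces reached. Rebuild with Fgβ/SdrG, and use a pilot to see how far your own protein can be loaded.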